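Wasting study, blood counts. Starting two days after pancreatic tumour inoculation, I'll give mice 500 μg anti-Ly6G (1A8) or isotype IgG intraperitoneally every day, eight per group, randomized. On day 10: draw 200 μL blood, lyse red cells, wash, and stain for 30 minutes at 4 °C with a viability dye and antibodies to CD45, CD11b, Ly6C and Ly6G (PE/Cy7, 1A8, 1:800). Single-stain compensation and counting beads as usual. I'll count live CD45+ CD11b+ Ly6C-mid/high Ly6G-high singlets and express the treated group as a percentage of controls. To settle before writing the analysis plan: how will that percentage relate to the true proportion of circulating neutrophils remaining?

I am dividing one count by another, which works only if a neutrophil is equally detectable in both groups. Beads and shared processing deal with volume and much of the handling loss. But control neutrophils arrive with free Ly6G, while treated ones have been bathed in unlabelled 1A8, the very clone used for staining.

Would enough sites be blocked to matter? At 500 μg daily, I expect near saturation. Washing removes free antibody but leaves most bound antibody, and 30 minutes at 4 °C with dilute conjugate allows little exchange. Survivors will look Ly6G-dim or negative and fall outside the gate. This error affects only the treated group, so it cannot cancel, and compensation will not reveal it.

I also doubt that survivors will be rare. Depletion with 1A8 is often incomplete over a week, and tumour-driven marrow output can replenish the blood with immature cells. These may express less Ly6G, worsening the undercount.

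So I expect the percentage to underestimate the proportion remaining, probably severely. It could read near zero with a substantial population still circulating, and no fixed correction will recover that. I would instead count live CD45+ CD11b+ Ly6C-intermediate cells in both groups, using side scatter and excluding CD115+ monocytes and Siglec-F+ eosinophils, with beads giving cells per microlitre. I would confirm this with intracellular S100A9 or a blood smear differential. Gr-1 is not a safe substitute, because its Ly6G binding overlaps with that of 1A8.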